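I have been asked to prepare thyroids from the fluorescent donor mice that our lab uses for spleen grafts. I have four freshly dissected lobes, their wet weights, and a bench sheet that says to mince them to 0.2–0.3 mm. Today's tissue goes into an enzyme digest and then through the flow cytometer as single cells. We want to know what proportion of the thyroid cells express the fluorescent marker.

The standard preparation is a fine mince, and its drawback is that it cuts through many follicles and their capillaries. I would worry about that if these pieces had to survive in a mouse spleen. Blood supply returns there in about two days, so cutting damage probably matters more than a hypoxic center, and 0.2 mm pieces tend to disappear. For that job I would cut 0.7 mm pieces and let them squeeze through a 20G needle. I would also check survival in a pilot, since results differ between labs.

But this tissue is going into a digest. Nothing has to engraft, and I am taking the follicles apart on purpose. Small pieces give the enzymes better access, while large ones would only slow the digestion.

I will therefore follow the sheet. I will mince to 0.2–0.3 mm, digest, filter out clumps, and add a viability dye. Then I will gate on live single cells and set the fluorescence threshold against thyroid cells from an unlabeled mouse.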